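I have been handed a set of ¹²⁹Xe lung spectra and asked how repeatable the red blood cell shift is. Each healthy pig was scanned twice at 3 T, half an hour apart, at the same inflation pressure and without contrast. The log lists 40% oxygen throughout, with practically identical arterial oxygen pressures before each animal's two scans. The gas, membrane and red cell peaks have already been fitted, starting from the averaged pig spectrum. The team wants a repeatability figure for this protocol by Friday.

I should run an ordinary paired repeatability analysis on the shifts as they stand. The thing that could have stopped me is a change in oxygenation between scans. In pigs, the red cell shift falls as arterial oxygen pressure rises, apparently even after hemoglobin is saturated, so a move from 40% to 100% oxygen could pass off about 2 ppm of physiology as measurement error. Here the oxygen setting never changed and the pressures match within each pair. There is nothing to correct.

I will subtract each pig's first shift from its second and plot that difference against the pair's mean. The average difference gives me the bias, and the bias plus or minus 1.96 standard deviations of the differences gives the limits of agreement. If the bias is negligible, I will divide that standard deviation by √2 to get the within-animal standard deviation, then multiply by 2.77 for the repeatability coefficient. Friday's report will give that figure, its confidence interval and the ventilation conditions to which it applies.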